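Are the cells I measure still the cells I meant to make? In T cells carrying an integrated HIV reporter, copies dwindle as the culture divides, probably because cells expressing them fall behind. A drug that blocks integration but also silences the remaining copies can thus look useless at a late harvest.

Then there are the sickly yeast that live on two overlapping pieces of an essential gene. One night without plasmid selection can bring back full-length protein, probably through recombination and faster growth of the repaired cells. Both readings suggest that a handicap hands the population to whichever members evade it.

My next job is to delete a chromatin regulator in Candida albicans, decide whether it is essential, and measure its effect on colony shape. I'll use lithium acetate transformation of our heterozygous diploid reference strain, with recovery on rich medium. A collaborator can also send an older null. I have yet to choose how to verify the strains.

My handicap is the deletion, and the contest starts before I see a colony. Candida nulls can all carry chromosome-scale loss of heterozygosity (LOH), possibly because only those cells survive. The collaborator's strain faced the same pressure, so a match wouldn't show that the parent tolerates deletion. Nor would it explain colony shape, which newly homozygous variants could push either way. I can't borrow the remedies of harvesting early or maintaining selection, since LOH could be there from the first division, with the marker intact.

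I'll therefore sequence every null, including the gift, beside its immediate parent. Editing can itself cause LOH, so I'll include single-allele deletions and other edits made identically. I'll scan parental heterozygous sites for runs of allele fractions near 0 or 1. To distinguish copy-neutral LOH from chromosome loss, I'll estimate copy number in 500-base windows as twice the window depth over median nuclear depth.

If every null has large LOH, I'll record essentiality as unresolved, compare each with its own add-back, and shut off a covering copy in a verified heterozygous background, sequencing whatever survives.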